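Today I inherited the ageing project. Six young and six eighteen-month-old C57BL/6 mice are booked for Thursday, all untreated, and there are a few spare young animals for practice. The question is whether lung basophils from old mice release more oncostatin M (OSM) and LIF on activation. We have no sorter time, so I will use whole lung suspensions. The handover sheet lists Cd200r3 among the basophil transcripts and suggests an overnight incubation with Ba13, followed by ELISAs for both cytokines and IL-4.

The stimulus is the first thing I need to change. Ba13 activates other basophil preparations, but in lung digests 1 µg/mL can leave all three cytokines at control levels despite the transcript. Nobody knows why. I could end up calling both age groups unresponsive. Anti-FcεRIα (MAR-1) induces all three in naive lung without enrichment, IL-3 or IgE loading, so I will use that.

Overnight is also too long. IL-4 and OSM stay elevated at 24 hours, but LIF does not, and spontaneous release builds up.

My bench plan is as follows.

1. I will perfuse and mince the lungs, then digest them for 45 minutes at 37°C in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing them through an 18-gauge needle at 30 minutes.
2. I will filter at 70 µm, lyse red cells and seed 96-well plates with one million cells per well in 200 µL DMEM with serum.
3. Each mouse gets wells with MAR-1 at 1 µg/mL, with isotype and with medium alone. Age might shift the baseline, so the groups cannot share controls.
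4. I will take supernatants at 3 hours for ELISA, accepting IL-4 above isotype as activation.
5. I will count basophils by flow cytometry, look for c-Kit-positive mast cells in the FcεRIα gate and check that eosinophils lack FcεRIα.

The evidence against Ba13 is thin, and other labs' experience varies. I will therefore run both antibodies at 1 µg/mL on the spare mice first. If only MAR-1 works, I should suspect Ba13 before cell numbers or the kits.

Neutrophils also express OSM transcripts, and MAR-1 binds some Fcγ receptors. Before attributing an age difference firmly to basophils, I will need to deplete or purify them.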